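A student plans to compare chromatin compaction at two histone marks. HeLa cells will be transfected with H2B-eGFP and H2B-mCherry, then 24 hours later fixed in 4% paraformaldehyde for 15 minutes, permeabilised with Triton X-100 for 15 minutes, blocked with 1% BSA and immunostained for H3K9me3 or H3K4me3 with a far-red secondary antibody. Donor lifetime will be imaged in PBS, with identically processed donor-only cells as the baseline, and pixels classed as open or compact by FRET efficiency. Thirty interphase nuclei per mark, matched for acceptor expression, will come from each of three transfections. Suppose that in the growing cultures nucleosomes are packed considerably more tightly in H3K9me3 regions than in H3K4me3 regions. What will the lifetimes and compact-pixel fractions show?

H3K9me3 regions will show a shorter mean eGFP lifetime, a higher FRET efficiency and a larger fraction of compact pixels than H3K4me3 regions. Donor-only cells will have the longest lifetime, and H3K4me3 regions will lie closer to that baseline.

Both tagged histones are incorporated into chromatin, and energy passes from eGFP to mCherry only when they are within about 10 nm. Tighter packing puts more acceptors within reach of each donor, giving excited eGFP an additional route to lose its energy. Efficiency is calculated as one minus the ratio of the lifetime with acceptor to the donor-only lifetime. Because only some donors have an acceptor nearby, the average shifts will be modest, roughly tens to a couple of hundred picoseconds from a baseline of around 2.2–2.5 ns.

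One might wonder whether fixation and permeabilisation erase the difference that existed in the living cells. To do so, they would have to loosen heterochromatin or collapse active chromatin until the two were packed alike. Paraformaldehyde crosslinks the histones in place before the detergent is added, and dense and open domains remain distinct after this routine treatment. Fixation can shift eGFP's lifetime somewhat, but the identically processed donor-only cells share that shift. A considerable difference in packing should therefore survive.

Matching acceptor expression means that the extra FRET reflects packing and not simply more mCherry in one set of nuclei. Each pixel averages over many nucleosomes, so both marks will contain a mixture of open and compact pixels, and the exact fractions will depend on the threshold. With one threshold applied throughout, the compact fraction should be higher at H3K9me3 in each of the three transfections.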